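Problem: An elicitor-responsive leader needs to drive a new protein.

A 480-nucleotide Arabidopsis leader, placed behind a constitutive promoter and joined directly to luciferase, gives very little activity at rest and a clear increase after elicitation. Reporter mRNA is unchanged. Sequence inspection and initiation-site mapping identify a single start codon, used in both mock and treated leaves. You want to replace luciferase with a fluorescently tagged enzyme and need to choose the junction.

Use an ordinary in-frame replacement at the existing start.

Extra junction engineering is needed when a leader switches between two closely spaced starts and the payload begins at the second. In that arrangement, resting ribosomes can scan past the first, so a frameshift alone leaks. The starting remedy is to strengthen the first start's context and also add about 15 spacer nucleotides, although the evidence for it is limited to one leader.

Your leader uses the same single start in both conditions. Treatment changes how much translation begins there, and there is no earlier start to turn into a decoy. Shifting the frame after this codon would prevent the enzyme from being made, while strengthening its context could raise resting expression.

1. Keep the promoter and the complete leader from the working reporter, since you have not located the responsive element.
2. Leave the bases immediately before the start as they are.
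3. Put the tagged enzyme's coding region where luciferase was, in frame with that start and with no added spacer.
4. Sequence the plasmid to confirm the leader, the junction and the frame through the tag.
5. Treat matched samples with mock solution or elicitor. Include the luciferase construct to show that the treatment worked, and untransformed tissue to measure autofluorescence.
6. Check the protein by immunoblot as well as microscopy, and measure its mRNA to confirm that regulation remains translational.
7. Examine several independent stable lines and keep those with low background and a clear response.

If the new protein is more abundant at rest than you expected, consider its stability, since a long-lived fusion can accumulate even when translation is slow. A weaker promoter or a lower-expressing line may help. If background appears only after agroinfiltration, the delivery itself may be stimulating immunity, so base your decision on the stable plants.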